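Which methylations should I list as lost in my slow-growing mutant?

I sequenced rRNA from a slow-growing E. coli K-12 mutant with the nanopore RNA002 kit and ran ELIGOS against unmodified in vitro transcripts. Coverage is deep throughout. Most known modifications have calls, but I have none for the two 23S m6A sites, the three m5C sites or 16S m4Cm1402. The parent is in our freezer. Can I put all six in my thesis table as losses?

Best answer: Only m6A2030 is a candidate loss. With this workflow, even wild type normally gives no call at m6A1618, the m5C sites or m4Cm1402, so list those five as undetermined. A2030 is normally called despite having the same chemistry as A1618. Its absence suggests reduced methylation by RlmJ, which you would overlook if you wrote off m6A as undetectable.

Results from other labs are mixed, so thaw the parent and process it identically to check that pattern. Start with an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, and tune these on the parent's known sites. Search about five nucleotides either side of each, because signals can be displaced.

If the parent has the A2030 call, compare the error rates there. A mutant rate matching the unmodified transcript supports loss, an intermediate rate suggests partial methylation, and a parental rate points to a threshold artefact. Then sequence rlmJ and its promoter, and confirm with SELECT or oligonucleotide mass spectrometry before writing "lost".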